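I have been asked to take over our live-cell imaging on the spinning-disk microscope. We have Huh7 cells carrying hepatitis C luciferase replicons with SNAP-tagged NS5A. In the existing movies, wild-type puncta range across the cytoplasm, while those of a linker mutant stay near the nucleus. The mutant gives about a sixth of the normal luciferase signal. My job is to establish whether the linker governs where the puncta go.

Any struggling replicon might keep its puncta near the nucleus, and more movies against wild type would never reveal that. I need equally weak replicons with unrelated defects, preferably two domain II mutants.

After confirming that the tag leaves replication unchanged, I will divide luciferase at the 72-hour imaging time by its four-hour value and normalize to the wild-type ratio. Both that figure and NS5A levels must match my mutant's. I will film everything in one session, with a polymerase-dead background control, and record punctum counts and distances to the nuclear outline separately for randomly chosen positive cells.

If the controls spread normally, weak replication alone does not explain the confinement. If they are confined too, I cannot claim specificity.

Could I just film plasmid-expressed protein? Only as a complement, with either answer checked in replicating cells. Some NS5A mutants cluster from plasmids but not in replicons, and plasmid reports disagree about one that clusters during replication. Other labs' results are mixed, so I will check that mine survive independent electroporations.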